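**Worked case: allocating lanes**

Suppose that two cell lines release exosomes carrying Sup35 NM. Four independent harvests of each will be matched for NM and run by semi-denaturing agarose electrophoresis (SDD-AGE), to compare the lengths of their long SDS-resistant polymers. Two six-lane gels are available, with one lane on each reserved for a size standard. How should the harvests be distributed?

The method responds well to only one class of its target, which can make other classes seem absent. For that to mislead, however, the question must include those classes. It does when whole assembly populations are compared, since exosomes that look alike by SDD-AGE can differ in small oligomers, which take cross-linking to reveal.

Here the quantity sought is the length of long SDS-resistant polymers, exactly what the gel preserves and separates. Use SDD-AGE as planned. Put two harvests from each line on each gel, alternating the lines. Locate each smear's peak relative to the standard, compare lines within gels, and treat each harvest as one replicate.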